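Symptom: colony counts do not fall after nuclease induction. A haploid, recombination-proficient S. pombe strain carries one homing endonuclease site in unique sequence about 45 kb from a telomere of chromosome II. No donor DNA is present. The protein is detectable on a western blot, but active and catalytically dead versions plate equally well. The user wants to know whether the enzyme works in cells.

Reading full survival as failed cutting assumes that the break kills. If no essential gene lies beyond the site, cells can lose the tip, degrade many kilobases inward to a repeat, and recombine to gain a new end. Nearly all may survive, with the target gone. Check your locus by qPCR across the site in the first hours, normalized to an uncut locus. If it is cut, move the site somewhere internal, such as lys1, or insert a distal marker and score its loss above uninduced background, confirming by PCR.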